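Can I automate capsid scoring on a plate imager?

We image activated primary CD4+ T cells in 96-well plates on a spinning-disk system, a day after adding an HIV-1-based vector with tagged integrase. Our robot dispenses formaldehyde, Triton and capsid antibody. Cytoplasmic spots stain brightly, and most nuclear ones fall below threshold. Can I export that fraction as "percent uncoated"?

That export would count hidden capsids as uncoated. Nuclear CPSF6 blocks antibody binding on any instrument, and your bright cytoplasmic spots never faced that obstacle.

Add two steps to the robot's program. Give live cells 15 µM PF74 for 2 hours at 37°C to displace CPSF6, keeping it present until fixation. After formaldehyde and a wash, dispense ice-cold methanol for 10 minutes. Either step suffices for HeLa-derived cells, but primary CD4+ T cells and SupT1 need the pair.

Devote a first plate to neither treatment, each singly and both, and check that your tag survives methanol. Repeat that plate for any new cell type, macrophages included. Always detect objects by integrase.

Also try briefer PF74 exposures and adopt the shortest that works, since the drug can open capsids, expose viral DNA and shift complexes out of nuclear speckles. Labs disagree about whether it makes spots vanish, so export counts per nucleus against DMSO wells. Any readout of position, integrity or DNA exposure belongs in wells without PF74.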